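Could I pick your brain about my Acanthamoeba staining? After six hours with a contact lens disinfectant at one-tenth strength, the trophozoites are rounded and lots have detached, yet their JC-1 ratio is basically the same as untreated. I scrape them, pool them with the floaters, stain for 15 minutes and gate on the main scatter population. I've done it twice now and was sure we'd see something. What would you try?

My best bet is that you're mostly measuring the survivors. Damaged amoebae can shift out of the main scatter population or be lost during washes, so I'd start by reanalyzing your existing files with a wide gate, plotting red against green and looking for a low-red subpopulation.

If that reveals nothing, I'd work through these in order:

1. Check that the assay can detect depolarization. Run untreated cells with CCCP (try 10 to 100 µM) and a heat-killed sample. If neither drops, compare 1, 2 and 5 µM JC-1 for 30 to 60 minutes at growth temperature, since 15 minutes may be too short. Check by microscopy that the red is mitochondrial rather than precipitate or dye in vacuoles.

2. Stop scraping. It can injure the firmly attached controls more than the loosened treated cells, hiding a difference. Stain in the dish and image, or detach by brief chilling and tapping, then rewarm before staining. Wash out the disinfectant first, since its surfactants can affect dye loading.

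3. Run floaters and attached cells separately. Pooling can bury an affected minority, especially if you report a median. Count both fractions before and after washing to reveal losses.

4. Consider that the result is real. Rounding and detachment are early stress responses, and at one-tenth strength the mitochondria may still be polarized. Biguanides and polyquaternium-1 act primarily on membranes, so test PI uptake in a parallel tube. Calcofluor white will show whether cyst walls are forming, though six hours is early and 24 is more informative.

For the next run, I'd compare untreated, CCCP, and one-tenth, half and full-strength disinfectant at 6 and 24 hours, using the same diluent throughout. Neutralize an aliquot of each in Dey-Engley broth and check regrowth on non-nutrient agar with E. coli. If CCCP works and the rounded cells exclude PI and regrow, your dose is probably just sublethal. If JC-1 never responds to CCCP, try TMRE.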